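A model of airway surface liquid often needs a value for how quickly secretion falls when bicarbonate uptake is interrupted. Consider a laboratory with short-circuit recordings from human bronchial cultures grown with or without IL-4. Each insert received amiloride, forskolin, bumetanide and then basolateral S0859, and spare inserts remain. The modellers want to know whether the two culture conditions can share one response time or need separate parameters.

That decision requires time constants free of an opposing current. S0859 initially evokes a small, brief rise that survives CFTR block and is inhibited by CaCCinh-A01, suggesting calcium-activated chloride channels. Fitting from addition therefore distorts τ. IL-4 increases calcium-activated currents roughly tenfold, so a larger transient could masquerade as different transport kinetics.

For each condition, give spare inserts amiloride, CFTRinh-172, forskolin, bumetanide and S0859, and time the transient. Fit the existing recordings after that interval with I(t) = I∞ + A·exp(−t/τ), where I∞ is the plateau and A the decaying amplitude.

Alternatively, subtract the baseline-corrected control, but only if it returns to baseline, since S0859 lowers current without CFTR in some preparations. New recordings can include apical CaCCinh-A01, provided it demonstrably removes the rise and spares CFTR current.

Pass τ to the modellers only if it holds with later windows and across methods. If the transient covers most of the decline, supply plateau inhibition alone. These corrections are unvalidated for kinetics, the channel assignment is tentative, and every τ includes drug access.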